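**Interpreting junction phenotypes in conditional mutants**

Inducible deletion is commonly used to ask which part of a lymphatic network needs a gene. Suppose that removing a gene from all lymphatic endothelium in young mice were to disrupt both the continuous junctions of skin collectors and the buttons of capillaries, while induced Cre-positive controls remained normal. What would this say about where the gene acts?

The result would show that normal capillaries need the gene somewhere among the targeted cells. It would not establish that they need it themselves. In juvenile mouse ear skin, buttons look disorganized two weeks after Efnb2 deletion with Pdgfb-CreERT2, a driver that reaches collectors and blood vessels but normally leaves lymphatic capillaries untargeted. That defect is probably a consequence of collector damage. With other genes or tissues, damaged collectors are a reason to test for the same pattern.

The decisive addition is a second deletion that includes collectors and excludes capillaries. Map its activity with R26-mTmG in the same tissue at the same induction age. Label VE-cadherin and LYVE1 in mutants and induced Cre-positive control littermates, and assess equivalent capillaries on coded images. Require a blind end for identification, since mutant collectors can acquire LYVE1.

If collectors are comparably damaged and capillaries stay normal, the case for a local role is stronger. If the capillary defect recurs, the original experiment cannot locate the requirement. Complete this second deletion before describing the phenotype as cell-autonomous.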